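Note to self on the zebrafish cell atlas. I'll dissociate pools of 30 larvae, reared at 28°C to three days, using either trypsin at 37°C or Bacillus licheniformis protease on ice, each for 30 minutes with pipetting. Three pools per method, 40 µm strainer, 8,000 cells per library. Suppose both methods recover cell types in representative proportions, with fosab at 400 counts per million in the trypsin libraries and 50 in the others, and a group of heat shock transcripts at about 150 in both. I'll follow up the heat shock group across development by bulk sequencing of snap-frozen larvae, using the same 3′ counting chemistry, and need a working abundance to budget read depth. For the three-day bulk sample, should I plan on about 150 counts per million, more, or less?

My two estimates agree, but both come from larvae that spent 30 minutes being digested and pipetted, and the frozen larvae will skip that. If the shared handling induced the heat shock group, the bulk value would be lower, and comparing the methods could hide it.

What would I see under each explanation? If the larvae already held these transcripts and digestion added none, both methods would give 150. If they held fewer and each digestion added some, both could again give about 150. The eightfold gap in fosab shows that the methods differ for that gene, but it fits either account of the heat shock group. Since transcription is slow on ice, the first account is tempting, but it rests on the untested assumption that cold keeps these genes from responding.

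Reasoning cannot settle that assumption. Limited experimental evidence from dissociated zebrafish larvae indicates that half an hour of cold digestion still elicits heat shock transcription, even while overall synthesis falls. That makes 150 a likely overestimate of the intact level, without telling me whether the excess is small or large. Matching the age, cell proportions and counting chemistry removes other reasons for disagreement, but leaves this one.

I'll expect less than 150 counts per million in the three-day bulk sample, and so a need for more reads than that figure implies. A small initial run of the frozen three-day library will give me the working abundance, and I'll commit to a depth once I have it.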